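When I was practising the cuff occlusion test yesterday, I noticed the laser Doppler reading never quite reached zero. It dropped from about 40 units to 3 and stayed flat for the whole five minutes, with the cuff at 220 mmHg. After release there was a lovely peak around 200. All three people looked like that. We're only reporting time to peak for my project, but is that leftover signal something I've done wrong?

No, you haven't done anything wrong. That leftover signal is called biological zero, and it is expected. Even when blood flow has stopped, the laser picks up Brownian motion of molecules in the tissue and small movements of trapped blood cells. A fall from 40 to a flat 3 units, followed by a peak around 200, is just what a good occlusion looks like.

It has no effect on time to peak, because subtracting a constant doesn't change when the maximum occurs. Just note the value for each person, in case you later report amplitudes or ratios and want to subtract it.

For your measure, what matters is deflating the cuff rapidly, marking the exact moment of release, and keeping the arm still afterwards. Pick the peak the same way each time, for example from a trace smoothed over one to two seconds, so that a single heartbeat or twitch doesn't decide it. Otherwise, carry on as you are.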